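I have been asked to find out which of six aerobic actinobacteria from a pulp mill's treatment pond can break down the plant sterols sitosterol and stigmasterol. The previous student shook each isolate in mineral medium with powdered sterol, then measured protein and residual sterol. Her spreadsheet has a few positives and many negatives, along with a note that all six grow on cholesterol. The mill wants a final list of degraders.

Before I accept any negative, I need that isolate tested on that sterol in three ways: without a carrier, with methyl-β-cyclodextrin and with tyloxapol. The powder flasks cover only the first. It would be convenient to pick one carrier for all the repeats, but a strain that responds to one may do nothing with the other.

The cholesterol note does not let me off. A bacterium can use one steroid unaided and still need a carrier for another, even a more soluble one. The reason is unsettled, so I cannot work out the right condition on paper.

I will first check what each isolate tolerates while growing on a familiar substrate. My starting range will be 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, with sterol at 0.5–1 mM. Every condition needs an inoculated flask without sterol and an uninoculated flask with it.

For net growth, I will subtract protein without sterol from protein with sterol. For the fraction removed, I will calculate 1 − (sterol in culture ÷ sterol in uninoculated control). I must extract whole cultures so that undissolved material is counted, and I will look for metabolites in the extracts.

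Pairs that stay negative will go through all three conditions again with an extra substrate the isolate grows on, since some removal happens only then. I will not drop a pair because the expected genes seem absent.

The mill's list will give the conditions beside each result and separate growth on sterol alone, complete removal without demonstrated growth, and conversion to accumulating metabolites. Sole-carbon use requires both net growth and removal without extra substrate, and one reproducibly positive condition will do. Negatives will read "not detected under the conditions tried."

The evidence for carrier needs comes from a few actinobacteria on cholesterol and testosterone. My repeats will show whether it extends to these plant sterols.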